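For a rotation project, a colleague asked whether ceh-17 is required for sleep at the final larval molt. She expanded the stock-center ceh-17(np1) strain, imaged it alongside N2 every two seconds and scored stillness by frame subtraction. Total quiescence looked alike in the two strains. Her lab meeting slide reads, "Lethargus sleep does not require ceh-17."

The slide should say only that this strain had similar total quiescence. Her comparison tests two whole genomes, and the mutant stock also contains fln-2(ot611). Once outcrossed, ceh-17 mutants show reduced quiescence, so something in the original background conceals the defect.

She should first sequence the ot611 site in the stock, her N2 and her mating males. She should then backcross to verified wild type, recover np1 homozygotes lacking ot611, and image them in the same sessions as N2 and the original stock. A deficit confined to the new line would point to a modifier. Whether that modifier is fln-2 is unsettled, and she could check by restoring ot611 alone.

Her current movies also deserve another look. She should pair every sleep bout with the motion bout before it and test whether the slope relating their durations differs by genotype, allowing for repeated bouts within worms. Longer activity normally brings longer sleep. That coupling is impaired before and after outcrossing, even where totals look normal.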